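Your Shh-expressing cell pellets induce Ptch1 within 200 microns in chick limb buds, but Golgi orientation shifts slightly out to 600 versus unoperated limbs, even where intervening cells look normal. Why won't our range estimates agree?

My best bet is that the two estimates measure different things. Ptch1 reports direct Shh signalling, whereas a comparison with unoperated limbs includes everything the operation does. Wounding and inserting a pellet can shift cell orientation without making the intervening cells look abnormal.

The possibilities, likeliest first, are these:

1. The graft itself causes the distant shift, through healing, displacement or other secreted factors. Use size-matched pellets of the parental cells, at the same site and stage, as your baseline.
2. Shh acts indirectly. It widens the bud and maintains ridge FGFs through Gremlin, which can redirect distant cells or move your reference axis. Measure before the shape changes, and score angles relative to both the pellet and the nearest ridge, using the flank to align limbs.
3. The shift reflects variation between embryos. Pooling hundreds of cells makes tiny differences look significant, so score blind and calculate one circular mean per limb per distance bin.
4. Shh reaches further than your stain shows. Chromogenic in situs can miss weak Ptch1 induction, so try quantitative HCR.

The quickest test is to graft Shh and control pellets anteriorly, away from endogenous Shh, starting with six to eight embryos each. Fix sets at about 6 and 24 hours, and measure Ptch1 and Golgi angles in adjacent sections, in 100 micron bins from the pellet edge. Dye-label the pellets so that you can spot stray source cells.

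If control pellets reproduce the distant shift, your Shh range ends where the two curves meet. A shift that is specific to Shh but appears only late suggests growth or a relay, while an early one with weak Ptch1 induction favours direct action.

If it remains ambiguous, electroporate distant cells with the Shh-insensitive Ptch1 loop 2 deletion, alongside GFP-only controls. If they still reorient, the effect is probably indirect, and you should report two separate ranges.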